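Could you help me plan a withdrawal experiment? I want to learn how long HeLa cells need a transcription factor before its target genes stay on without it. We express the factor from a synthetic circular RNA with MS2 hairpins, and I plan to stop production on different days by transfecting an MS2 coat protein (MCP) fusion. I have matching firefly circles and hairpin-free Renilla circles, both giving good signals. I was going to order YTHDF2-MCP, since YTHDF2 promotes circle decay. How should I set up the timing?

Your timing depends on how far production falls, so settle the effector first. Order MCP fusions of CNOT7 and DCP1A. Although they belong to the deadenylation and decapping machinery, either can cut a synthetic circle's output by over 90%. YTHDF2 may leave more than half, in which case continued production could look like cellular memory. That estimate applies to circles spliced in cells, so the gap is approximate.

Choose by measured repression. Catalytically inactive CNOT7 still represses, whereas DCP2, the actual decapping enzyme, is no dependable substitute for DCP1A.

1. Treat your circles with RNase R and check purity by electrophoresis. Make the effectors and a neutral Flag-MCP as capped, tailed mRNAs.
2. Seed 20,000 cells per well in a 96-well plate. The next day, transfect 75 ng effector, 12.5 ng firefly circle and 12.5 ng Renilla circle.
3. At 48 hours, divide the firefly/Renilla ratio with each effector by the ratio with Flag-MCP. Look for about 0.1 or less.
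4. Confirm that raw Renilla stays steady and that a hairpin-free firefly circle escapes repression. Do not use inactive CNOT7 as the negative control.
5. Titrate the better effector, then deliver it after the circle and measure the onset and duration of repression.
6. Repeat with your transcription factor circle. The supporting evidence is limited to one luciferase system, so follow your own protein by immunoblot.
7. Run the withdrawal series with Flag-MCP controls on each day. Date withdrawal from when the protein falls, since existing protein must turn over.

Shutoff may be incomplete, so check whether a low circle dose giving the same residual protein can activate the genes by itself. Before saying the circle was destroyed, measure it by junction-spanning RT-qPCR. Unchanged RNA suggests translational repression, although RNA trapped in endosomes can hide decay.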